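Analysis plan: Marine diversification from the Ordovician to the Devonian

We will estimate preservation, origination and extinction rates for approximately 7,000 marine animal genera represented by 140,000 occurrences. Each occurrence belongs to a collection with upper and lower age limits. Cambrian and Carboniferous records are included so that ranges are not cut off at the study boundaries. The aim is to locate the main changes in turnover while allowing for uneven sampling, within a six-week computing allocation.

Because Metropolis-Hastings is impractical at this size, we will use Gibbs sampling in PyRate. Gamma heterogeneity among lineages (-mG) will be deliberately excluded. Under Gibbs it can yield individually stable replicates with sharply conflicting preservation rates, making single-run diagnostics insufficient.

Ten replicates will each draw one random age per collection. We will select the preservation model by -PPmodeltest, place any shifts at stage boundaries, and specify -pP 1.5 0. Chains will run for at least 10 million iterations, with 10% burn-in, until all effective sample sizes pass 200.

Pooling will require two checks. Replicate preservation rates must be compared in every bin, with major discrepancies investigated through independent chains on identical ages. Both samplers must also give near-identical rates and times on a tractable subset.

To recover the diversification resolution lost under Gibbs, mean times from -ginput will be analysed in LiteRate for an initial 200 million iterations per replicate, then checked for convergence and pooled after burn-in. Unmodelled preservation differences among lineages will be declared as a limitation.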